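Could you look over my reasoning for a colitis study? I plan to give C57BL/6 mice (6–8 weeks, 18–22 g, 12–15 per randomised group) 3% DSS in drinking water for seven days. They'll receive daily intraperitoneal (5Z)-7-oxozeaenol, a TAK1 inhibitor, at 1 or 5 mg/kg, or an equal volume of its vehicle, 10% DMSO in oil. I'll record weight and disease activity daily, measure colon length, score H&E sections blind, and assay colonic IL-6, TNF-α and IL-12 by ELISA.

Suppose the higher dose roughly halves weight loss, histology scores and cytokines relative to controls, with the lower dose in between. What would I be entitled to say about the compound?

The vehicle deserves a moment's thought, because DMSO can be anti-inflammatory and repeated intraperitoneal oil can recruit inflammatory cells to the peritoneum. Assuming an injection of about 100 μL, each mouse gets 10 μL of DMSO daily, or roughly 0.5 g/kg. That is a generally tolerated amount, and any effect on the colon should be small beside the injury from seven days of 3% DSS.

More importantly, all three groups receive the same vehicle, in the same volume and on the same schedule. If it nudges disease severity up or down, it does so in all of them. To account for your result, its effect would have to grow with the inhibitor dose even though the amount of vehicle stays constant. It could obscure a benefit by nearly abolishing colitis or making it overwhelming, but a graded response with a halving at the higher dose shows that the model had room to reveal one. The vehicle therefore doesn't change your interpretation.

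Provided the differences hold up statistically, you would be entitled to say that (5Z)-7-oxozeaenol dose-dependently attenuates acute DSS colitis in C57BL/6 mice. Specifically, 5 mg/kg given intraperitoneally each day roughly halved weight loss, histological injury and colonic IL-6, TNF-α and IL-12 relative to vehicle, with an intermediate effect at 1 mg/kg. Randomised groups of 12–15, blinded histology and agreement among clinical, tissue and cytokine measures make that a well-supported conclusion. Since dosing accompanies DSS exposure, describe it as protection against developing colitis, consistent with the compound's activity as a TAK1 inhibitor.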